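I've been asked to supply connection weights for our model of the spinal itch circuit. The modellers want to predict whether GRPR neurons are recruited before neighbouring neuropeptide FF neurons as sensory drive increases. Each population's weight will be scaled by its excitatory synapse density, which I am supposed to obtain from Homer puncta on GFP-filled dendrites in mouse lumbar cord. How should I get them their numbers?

I could easily hand them a staining difference disguised as a wiring difference. Neuropeptide FF cells stain clearly for Homer, whereas many synapses on GRPR cells stain very weakly, even with normal Homer1 mRNA. The GRPR weight would probably come out too low, and the model could get the recruitment order wrong.

For that population I need PSD95-tagRFP, which marks most spines, including places where Homer is nearly invisible. I'll deliver AAV9.flex.PSD95-tagRFP with AAV8.flex.GFP into the cord of GRPR-CreERT2 mice, induce with tamoxifen four to five days afterwards, and fix a fortnight later. Using only dendrites with both labels, I'll count spine and shaft puncta blind to the bouton channel, then verify their glutamatergic partners. Fill-only mice will provide a spine density control in case the added PSD95 alters synapses.

I can't just apply a correction factor, because counts from the two markers have never been compared. I'll tell the modellers which marker underlies each density, and derive the GRPR weight from tagRFP.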